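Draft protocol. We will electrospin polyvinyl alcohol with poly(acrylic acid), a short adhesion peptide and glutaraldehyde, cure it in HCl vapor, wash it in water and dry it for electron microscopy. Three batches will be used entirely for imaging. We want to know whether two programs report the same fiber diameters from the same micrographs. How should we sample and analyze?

Comments. A loosely held additive goes through a wash here, and processing tends to strip such components unnoticed. Warm enzymatic harvesting, for example, lowers a surface marker's staining on macrophages, probably by cutting it. These fibers will indeed lose peptide, and for cell attachment they would need 12 hours in 1 M NaOH before any washing.

This question, though, concerns agreement between programs. Whatever washing does to the specimen, both receive identical pixels, and neither measures peptide. Proceed as drafted.

1. Wash in water and dry.
2. Image about ten randomly chosen fields per batch at one magnification.
3. Run both programs on every image with the same scale calibration.
4. Plot each image's difference against its mean, marking the batches, and report the average difference and its spread.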